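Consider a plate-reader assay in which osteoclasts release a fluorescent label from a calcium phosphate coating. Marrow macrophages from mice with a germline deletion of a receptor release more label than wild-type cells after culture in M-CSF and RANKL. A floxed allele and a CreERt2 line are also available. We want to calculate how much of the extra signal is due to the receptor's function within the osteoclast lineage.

Write the wild-type signal as B. Knockout cells give B + G + H, where G comes from lacking the receptor and H from having developed in a mutant body. Their difference is G + H. Replication sharpens this sum without separating it, so even a large difference is compatible with G = 0.

To cancel H, compare cells with one history. Split macrophages from each tamoxifen-naive floxed CreERt2 mouse between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours. Verify deletion by genomic qPCR, then assay with M-CSF and submaximal RANKL. Treated minus vehicle gives D₁ = G + T, where T is the drug's own effect. Cre-negative littermates handled identically give D₀ = T. Hence G = D₁ − D₀.

Compare its confidence interval across mice with the germline difference. Agreement supports intrinsic action, whereas a precise zero favours action elsewhere. This estimate omits roles in earlier progenitors and those requiring signals absent from the plate. The germline comparison alone supports no claim about G.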